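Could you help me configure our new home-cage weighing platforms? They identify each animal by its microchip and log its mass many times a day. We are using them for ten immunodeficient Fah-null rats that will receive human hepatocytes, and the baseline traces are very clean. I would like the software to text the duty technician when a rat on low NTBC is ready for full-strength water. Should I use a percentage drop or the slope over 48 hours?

Weight traces from Fah-null rats do not reliably reflect liver injury, however precise they are, so either alert could arrive too late. Have the software send reminders by date. Program repeating blocks of 0.2 mg/L NTBC for seven days and 5 mg/L for four, starting one week before surgery. Keep weight alarms and clinical checks for early rescue, and allow no postponements, because stretching injury to nine days may kill around half. These settings rest on little evidence, so verify survival, ALT, AST and fibrosis in a small untransplanted group.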